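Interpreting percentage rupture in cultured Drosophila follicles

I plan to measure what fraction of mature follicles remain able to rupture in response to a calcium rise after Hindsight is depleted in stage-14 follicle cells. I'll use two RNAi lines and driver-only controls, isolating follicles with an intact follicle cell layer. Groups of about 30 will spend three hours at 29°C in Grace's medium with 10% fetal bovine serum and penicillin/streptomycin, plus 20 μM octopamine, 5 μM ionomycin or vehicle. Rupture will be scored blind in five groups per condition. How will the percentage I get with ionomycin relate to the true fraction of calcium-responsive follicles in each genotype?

Let's start with what we actually see: the follicle cell layer opening at the posterior and retracting from the oocyte. That requires a calcium rise followed by Mmp2-dependent matrix breakdown, so we are scoring the capacity we want to measure.

Could we miss competent follicles because ionomycin fails to raise calcium after knockdown? Ionomycin carries calcium across membranes itself, needing neither the octopamine receptor nor its signalling pathway. Grace's medium supplies millimolar calcium, and the follicle cells face the bath. Serum binds some ionophore, but equally across genotypes, and 5 μM is a substantial dose. Losing Hindsight would have to increase calcium extrusion enough to defeat that influx for three hours, since buffers alone would saturate. We have no reason to expect that, and well-ruptured controls will confirm that the drug is active.

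Could something else give the same signal? Handling damage can strip follicle cells, but we start with intact layers, and vehicle reveals spontaneous loss. Ionophore toxicity is unlikely to imitate orderly retraction from the posterior. If no follicles were calcium-responsive, we would see oocytes remaining covered, at about the vehicle level.

So the ionomycin percentage should closely estimate the fraction of isolated, intact follicles able to rupture in response to calcium within three hours, in each genotype, allowing for a small vehicle background. We expect controls to be high. If both RNAi lines fall short, we can infer a defect downstream of calcium, while poor rupture with octopamine that ionomycin restores places the defect upstream.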